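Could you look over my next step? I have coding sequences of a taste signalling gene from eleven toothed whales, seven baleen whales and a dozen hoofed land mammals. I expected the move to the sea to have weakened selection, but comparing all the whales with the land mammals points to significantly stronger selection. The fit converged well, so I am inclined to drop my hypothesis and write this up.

Test toothed and baleen whales separately before abandoning relaxation. A combined fit gives them one intensity parameter, K, and either group can drive it above 1 even when the other has lost constraint. Good convergence offers no protection against that.

In RELAX, mark one group and its internal branches as test, specify the land mammals as reference, and keep the remaining whales out of both sets. Swap the groups, repeat, and adjust the p-values for multiple testing. Claim intensification across whales only if the directions match. Otherwise, describe each group's result, treating nonsignificance as inconclusive.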